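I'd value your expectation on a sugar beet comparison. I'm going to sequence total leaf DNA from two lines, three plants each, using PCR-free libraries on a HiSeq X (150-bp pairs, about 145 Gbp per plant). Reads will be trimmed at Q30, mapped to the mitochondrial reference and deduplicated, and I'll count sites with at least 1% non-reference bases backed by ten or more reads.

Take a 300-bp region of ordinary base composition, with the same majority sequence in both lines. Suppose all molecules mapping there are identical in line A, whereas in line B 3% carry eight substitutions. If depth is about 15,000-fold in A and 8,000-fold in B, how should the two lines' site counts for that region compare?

I'd expect eight sites in line B and none in line A.

In B, 3% of 8,000 gives about 240 variant reads at each substituted position, well above the 80 needed to reach 1%. Sampling variation is roughly 15 reads, so all eight should pass in each plant. Around four mismatches per 150-bp read shouldn't prevent normal mapping either.

Could sequencing errors add sites, especially in the deeper line? Q30 corresponds to about one error per thousand bases, so I'd estimate roughly 15 erroneous reads per position in A and eight in B. Those could pass the ten-read rule alone, but they must also reach 1%, which in A means 150 reads. That is about ten times the expected background. With ordinary base composition and no library PCR, there's little reason to expect an error hotspot that large.

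A's greater depth just measures its low error fraction more precisely, so the eight-to-zero difference would reflect the variant molecules in B.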